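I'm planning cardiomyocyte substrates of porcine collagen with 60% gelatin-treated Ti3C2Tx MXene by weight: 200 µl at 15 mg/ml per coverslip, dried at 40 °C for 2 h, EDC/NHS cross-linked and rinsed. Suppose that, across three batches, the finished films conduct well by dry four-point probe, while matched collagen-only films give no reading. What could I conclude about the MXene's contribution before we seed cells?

Ti3C2Tx flakes are metallic conductors, while dry collagen is essentially an insulator. A composite conducts when enough flakes touch, or lie close enough for electrons to cross between them, to form a continuous path. Each of your films gets 3 mg of solids, of which about 1.8 mg is gelatin-treated MXene. Even allowing for the gelatin and MXene's higher density, that should be ample for such thin, wide flakes to form a network.

The step I'd wonder about is EDC/NHS, since time in water can oxidize the flakes, and swelling and cross-linking could shift their contacts. But to matter here, it would have to break the network, and you are measuring after cross-linking and rinsing. Whatever that treatment costs is already included in the reading, and the films still conduct well. Could leftover salts or moisture be carrying the current instead? The collagen-only films went through the same processing and give nothing, so that doesn't explain it.

You could therefore conclude that the MXene makes these otherwise insulating films conductive, through a connected network that survives your fabrication process and is reproducible across three batches. Report it as dry sheet resistance with the variation between batches, or as conductivity if you have the thickness, and list the collagen films as beyond the instrument's resistance range. That is a sound basis for going ahead with seeding.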